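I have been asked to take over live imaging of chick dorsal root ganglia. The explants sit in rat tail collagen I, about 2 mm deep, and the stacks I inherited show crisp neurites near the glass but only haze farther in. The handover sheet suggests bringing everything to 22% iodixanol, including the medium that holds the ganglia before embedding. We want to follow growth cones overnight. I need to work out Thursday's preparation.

The order of addition matters most. My gel depends on collagen forming fibrils, and iodixanol can stall that at around 3%. Dialysis restores gelling, but that is hardly practical with explants inside. Even the holding medium is a risk: if it makes up a fifth of my mix, I have already added over 4%.

So I will hold the ganglia in ordinary medium, embed them in collagen neutralized on ice at 1x salt, and wait 30–60 minutes at 37°C for a firm gel. Then I can add isotonic medium with 22% iodixanol, swapping it two or three times. I estimate four hours to equilibrate 2 mm, and it must stay in the overnight bath.

I should not be too confident. The inhibition evidence is limited and concerns bovine collagen, and I do not know how finished fibrils respond. Tomorrow I will make three blank gels, one plain, one premixed and one soaked after setting, and tip each, since transparency could mislead me. If only the premix runs, iodixanol is the likely reason. If the soaked gel survives the night, I will check explant viability and outgrowth next.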